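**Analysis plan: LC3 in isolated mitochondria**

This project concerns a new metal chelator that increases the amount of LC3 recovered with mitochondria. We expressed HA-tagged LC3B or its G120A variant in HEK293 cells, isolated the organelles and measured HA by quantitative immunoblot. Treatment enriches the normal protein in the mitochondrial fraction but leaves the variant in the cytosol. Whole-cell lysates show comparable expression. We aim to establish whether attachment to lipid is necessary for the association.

The deciding measurement will come from cells unable to lipidate any LC3. An HA blot does not show endogenous lipidated LC3, which may occupy the sites that G120A would otherwise use. Equal expression and additional preparations would leave that ambiguity intact.

1. **Validate the cells.** Obtain an ATG5 knockout and its parent, and confirm that LC3-II is undetectable in the knockout even after chloroquine.
2. **Build the comparison.** Introduce each construct separately into each line. Apply vehicle, chelator or two hours of starvation, giving twelve groups. On companion coverslips stained for HA, starvation should induce puncta only with normal LC3B in the parent.
3. **Quantify association.** Divide the fraction's HA signal by that of a mitochondrial membrane protein unaffected by treatment. Subtract the vehicle ratio for the same construct and line. Knockouts need separate baselines because their p62 aggregates bind unlipidated LC3 and can sediment with organelles.
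4. **Apply the main decision rule.** If the chelator enriches both constructs in knockout fractions, conclude that lipidation is unnecessary, even though parental G120A stays cytosolic. The lipidated form may still be favored when present.
5. **Consider the other outcomes.** Enrichment of normal LC3B in the parent alone supports a requirement, provided comparable target membranes are recovered from knockouts. Enrichment of only normal LC3B in knockouts calls for investigating residual or ATG5-independent lipidation.
6. **Exclude artifacts.** Verify mitochondrial localization by microscopy. Extract untransfected cells with saponin and probe the remainder for endogenous LC3 against a membrane loading control. Chelator-dependent LC3-I retention without LC3-II in knockouts corroborates independence, and LC3-I retention in parents suggests it is no peculiarity of the knockout.

Evidence for masking is narrow, and its mechanism is untested, so true dependence remains possible. Until the knockout data arrive, we will report only that G120A was not enriched in cells containing endogenous lipidated LC3.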